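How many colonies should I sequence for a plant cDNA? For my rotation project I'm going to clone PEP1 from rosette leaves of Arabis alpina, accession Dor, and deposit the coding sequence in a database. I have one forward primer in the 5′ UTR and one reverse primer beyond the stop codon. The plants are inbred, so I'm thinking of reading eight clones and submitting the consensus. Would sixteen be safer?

Spend the extra effort on a second forward primer. Although Dor is inbred, its PEP1 has two copies of exon 1 and gives two coding sequences. Changing the 5′ UTR primer flips the majority clone, and one primer mostly returns a form that accounts for only a few percent of the gene's transcripts in leaves. Sixteen clones from one tube would carry the same bias as eight.

Run a separate reaction with the same cDNA and reverse primer, trying a forward primer just upstream of the start codon first. Sequence both products directly, reading back from a shared exon through the first codons. Expect differing bases or mixed peaks, and then clone both products and count them separately. Taking 29 clones from each gives a 95% chance of seeing a form that makes up a tenth of that product. Keep the oddities, particularly those with a different UTR.

To match forms to copies, you can sequence the genomic locus with about 10 kb upstream. Then deposit both coding sequences, each annotated with its own first exon.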